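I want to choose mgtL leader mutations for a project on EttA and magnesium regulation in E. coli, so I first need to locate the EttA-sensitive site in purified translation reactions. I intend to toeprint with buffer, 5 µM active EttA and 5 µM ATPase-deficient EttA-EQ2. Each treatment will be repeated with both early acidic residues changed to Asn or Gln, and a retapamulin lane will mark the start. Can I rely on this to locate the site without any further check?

Yes. On mgtL in purified reactions, EQ2 reveals the site, and your design already contains the controls needed to assign it. Expect no motif band with buffer, a band with active EttA and a stronger one with EQ2. Looking only for a buffer band that EttA clears would have misled you.

Use the PURExpress ΔRibosome kit with 2 µM EttA-free ribosomes and 1 µM mRNA, and allow 15 minutes at 37 °C before primer extension. EQ2 will trap initiating ribosomes on both templates, so set aside the band matching your retapamulin marker. The band you want is present on native mgtL and lost on the neutralised version. Accept it even if it maps one codon beside the acidic residues.

This establishes the position in the purified system. Whether the same trapping occurs in cells has not been shown, and your magnesium question calls for reporter measurements with and without ettA.

Run the gel as designed, and take the double substitution that removes the band into those reporters.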